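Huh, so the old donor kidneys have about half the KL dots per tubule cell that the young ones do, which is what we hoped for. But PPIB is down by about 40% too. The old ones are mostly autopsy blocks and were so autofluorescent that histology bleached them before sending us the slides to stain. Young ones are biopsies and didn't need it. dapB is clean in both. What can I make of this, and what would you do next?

You can't call this an age effect yet. KL at 50% and PPIB at 60% of young levels leaves only about a 17% relative drop, which could be noise. Autopsy delay, fixation and the bleach are all strong candidates for the shared loss, followed by residual autofluorescence hiding dim dots. Alkaline peroxide bleaching before hybridization impairs staining, probably by degrading RNA. Clean dapB says nothing about RNA preservation.

I would do the following:

1. Ask histology for unbleached sections and exactly how they bleached, and get postmortem intervals, fixation times and block ages.
2. Plot KL against PPIB per donor. Any old cases that weren't autopsies are especially informative.
3. Stain adjacent sections with and without their bleach from two or three young biopsies, ideally with KL and PPIB together. A similar drop implicates bleaching, while no drop points toward the blocks. Include an old pair if readable.
4. With tyramide detection, bleach a third section between AMP3 and the first HRP reagent, when the amplification trees are built but no dye is present. Use fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS for 30 minutes on a white lightbox, then rinse thoroughly. This may not be lossless, so check that counts hold before adopting it for both groups.
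5. Compare old and young tissue from the same source, processed identically. Implantation biopsies or normal areas of tumor nephrectomies would work. Score matched segments, since KL is highest in distal tubules, and assess atrophic tubules separately.

If the later bleach also costs signal, shorten it, or put KL in far red and try TrueBlack after staining in both groups. If matched tissue is unavailable, report KL relative to PPIB as exploratory, since the two transcripts may not degrade equally.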